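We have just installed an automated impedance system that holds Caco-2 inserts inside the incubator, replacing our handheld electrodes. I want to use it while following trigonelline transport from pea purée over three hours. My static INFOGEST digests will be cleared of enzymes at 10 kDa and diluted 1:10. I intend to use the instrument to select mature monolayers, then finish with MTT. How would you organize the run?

Living cells can form a leaky layer, and a 10 kDa digest filtrate at 1:10 can produce just that. Resistance drops, MTT looks healthy, and extra analyte slips between cells, whichever instrument you use. Change to 3 kDa and keep recording throughout exposure.

Prepare pea and water digests in parallel. Clarify them (4,500 × g, 10 minutes, 4°C), collect the 3 kDa filtrate (4,000 × g, 60 minutes, 4°C), and sterilize at 0.22 µm. Confirm that trigonelline comes through. Dose washed inserts at 1:10 in serum-free, phenol red-free DMEM, leaving some with medium alone.

Export the fitted transepithelial resistance. At each sampling time, divide each insert's reading by its value just before dosing, then express that as a percentage of the same ratio for medium alone. Accept conditions only when this and viability reach 80% of control, and dilute more if they fall short. Whether peas are tolerated at 1:5 requires separate testing.

Agreement between laboratories is incomplete, so make your first run a pilot to establish that this preparation works in your system.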